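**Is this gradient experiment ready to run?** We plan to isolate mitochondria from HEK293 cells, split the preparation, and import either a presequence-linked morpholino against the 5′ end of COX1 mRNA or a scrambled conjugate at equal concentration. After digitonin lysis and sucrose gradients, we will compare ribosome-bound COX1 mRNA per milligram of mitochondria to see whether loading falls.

**Best answer:** The presequence could burden the import machinery, but both samples carry that burden equally.

More interesting is that you count bound molecules while assuming a constant total. If stopping a message from being read also makes it scarcer, depletion passes for poor binding. In cultured human cells this morpholino can lower COX1 mRNA quickly and strongly without cleaving it, which would exaggerate a loading defect. Impaired translation is the proposed cause, although labs get mixed results with ribosome inhibitors, so check the transcript if you ever treat cells.

That loss, however, needs intact cells, and you add the conjugate after isolation. Silencing in isolated mitochondria leaves mRNA levels unchanged. Both halves of your preparation will bring the same supply of COX1 message to the gradient, so less in the ribosome fractions means a smaller share bound. Run it as written, and compare per milligram.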